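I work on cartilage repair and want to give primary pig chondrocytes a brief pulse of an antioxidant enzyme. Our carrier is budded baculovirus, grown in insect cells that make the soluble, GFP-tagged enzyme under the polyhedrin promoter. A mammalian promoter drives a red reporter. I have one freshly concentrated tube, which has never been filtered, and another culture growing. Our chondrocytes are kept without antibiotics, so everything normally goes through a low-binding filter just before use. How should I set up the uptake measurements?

Make an exception for that tube and dispense it aseptically without filtering. Once this virus is concentrated, a filter can remove much of its ability to deliver free protein while leaving gene delivery nearly intact. You could see plenty of red cells and wrongly conclude that the enzyme packages poorly. The suspected explanation, still unconfirmed, is that the loose envelope tears and spills its contents. Low-binding membranes, larger pores and gentle pressure cannot be assumed to help.

Protect the chondrocytes by culturing a sample for contamination first, and replace the stock if anything grows.

For the next harvest, spin out debris at 4,000 × g for 10 minutes and filter the supernatant through 0.45 µm PVDF while it is still dilute. Collect the virus in sterile tubes at 80,000 × g for 90 minutes, then ease the pellet from each 35 mL into 1 mL of ice-cold sterile PBS, pH 7.4. Aliquot directly and test for contamination here too. Use refrigerated aliquots within two weeks, or freeze at −80 °C in 5% glycerol and retest uptake on thawing.

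Qualify both stocks on HEK293T cells. Add serial dilutions, centrifuge at 600 × g for 30 minutes, and use flow cytometry to measure green cargo at 4–8 hours and red reporter at 24 hours. The titre in transducing units per mL is one tenth of the cell count divided by the millilitres of stock that turn 10% of cells red.

Then run a dose series and time course on chondrocytes, whose uptake may differ, with untreated cells to set the background. Judge success by green signal in cells, because the tube will fluoresce even if the enzyme has escaped.

If your facility insists on final filtration, measure its cost by comparing filtered and unfiltered portions at matching, non-saturating transducing units per cell.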